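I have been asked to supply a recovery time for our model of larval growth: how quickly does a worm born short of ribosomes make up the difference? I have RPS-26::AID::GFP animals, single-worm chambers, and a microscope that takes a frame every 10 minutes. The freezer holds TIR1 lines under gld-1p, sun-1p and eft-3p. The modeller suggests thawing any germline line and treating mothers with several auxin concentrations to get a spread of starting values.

I cannot fit a recovery unless there is a deficit at hatching, and that depends first on which line I thaw. With gld-1p, even 1 mM could give me nothing but control curves. Using eft-3p would also hit the mother's soma. I will take sun-1p, which acts in both germline and early embryo. The evidence covers only this protein, with unmatched treatments, so I will verify the deficit before fitting.

Once both loci are homozygous, L4 mothers get 24 hours on 250 µM IAA at 25°C. Their embryos go into auxin-free chambers with plenty of food, alongside embryos from untreated mothers of the same strain. I want background-subtracted GFP per area to start 10-15% low, and only then will I vary the dose.

I will fit the closing of that gap from hatching onward, because most of it disappears within L1. Specific growth rate, d(ln V)/dt with V as body volume, should recover alongside it. I must tell the modeller that the deficit may include embryonic degradation as well as reduced loading.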